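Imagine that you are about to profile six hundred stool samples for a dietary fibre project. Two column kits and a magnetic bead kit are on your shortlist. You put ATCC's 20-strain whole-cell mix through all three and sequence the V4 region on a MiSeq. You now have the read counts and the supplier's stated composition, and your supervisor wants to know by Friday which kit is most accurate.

You will be tempted to pick the nearest match. But that assumes the vial behaves as labelled. With this product, Bacillus can take about a third of the reads when you expected 6%, squeezing everything else, even with kits that perform well elsewhere. Tough Gram-positive walls would predict a shortage, and the excess remains unexplained.

So ask for more time and get a second opinion from another supplier's cells. Extract both mocks twice with each kit, alongside blanks and split stool from three people. Sequence matching DNA too, to catch errors after extraction. Weight cell fractions by 16S copy number, rescale them to sum to one, and divide observed genus shares by these expectations.

Now read the pattern. Does one kit alone fail both mocks? Suspect that kit. Do all three badly distort one mock alike, yet get the other within about threefold? Report the distorted one, and rank on the other. Does everything fail? Inspect your shared steps.

The Bacillus evidence is slim, so test your own material by qPCR and try a second lot.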